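A preparation that lacks part of its nourishment can look incapable when it is merely undersupplied. I have met this twice in my reading. Mouse muscle stretched in buffer with glucose and amino acids turns on growth signals without detectably making more protein. In complete medium it does both, though nobody knows which ingredient matters.

Retinal pigment cells under red light raise their nitric oxide signal with pyruvate, show no change without fuel, and lower it with succinate. The mechanism is unsettled, but again the bath determines what the cells appear able to do.

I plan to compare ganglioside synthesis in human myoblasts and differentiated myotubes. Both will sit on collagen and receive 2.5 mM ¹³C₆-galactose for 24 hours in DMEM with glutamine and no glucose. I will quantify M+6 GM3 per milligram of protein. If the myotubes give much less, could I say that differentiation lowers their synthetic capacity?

I would be testing capacity in a stripped medium too. My DMEM stands where those buffers stood, and labeled GM3 is the response that might vanish. If myotubes depend more on the missing glucose, I would mistake hunger for a developmental change.

For muscle cells, this is only my suspicion. In human fibroblasts, though, limited qualitative evidence says that reducing or removing glucose sharply lowers labeling, contrary to the dilution argument. Slower synthesis is the likely reason.

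I will therefore default to 25 mM glucose, and first test both stages at 0, 5 and 25 mM for 24 hours with constant tracer. I will record labeled amount and fraction, looking for a gap that closes as glucose rises. I will also add M+12, which accounts for over 70% of labeled GM3 in well-fed fibroblasts.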